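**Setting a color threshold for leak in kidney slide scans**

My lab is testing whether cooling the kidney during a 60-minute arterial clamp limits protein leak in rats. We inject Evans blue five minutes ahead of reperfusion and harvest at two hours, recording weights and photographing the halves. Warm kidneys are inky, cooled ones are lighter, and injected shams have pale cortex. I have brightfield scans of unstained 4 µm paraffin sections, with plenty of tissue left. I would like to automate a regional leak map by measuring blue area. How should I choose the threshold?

Blue area in those scans will mostly measure blood that entered after your injection. Escaped dye can leave no visible color at this thickness, even from an inky kidney, and no threshold will recover it. You could end up reporting a difference in congestion as a difference in leak. Build the map from albumin-immunostained slides.

1. Recut the blocks, reserving an unstained neighbor for each slide. Perform antigen retrieval and block endogenous peroxidase.
2. Incubate with a 1:1000 dilution of rabbit monoclonal anti-albumin in 10% goat serum at 4 °C overnight. Use a 1:400 peroxidase-conjugated secondary for 50 minutes, develop in DAB for five minutes and finish with one minute of hematoxylin.
3. Optimize retrieval and dilution on shams, aiming for pale signal limited to vessels and fine tubular droplets. Then hold the conditions constant.
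4. Process warm ischemic tissue as no-primary and DAB-only controls. Software will otherwise mistake the brown produced by heme casts and trapped erythrocytes for albumin.
5. Train the classifier to accept tubules with luminal or diffuse cytoplasmic DAB and to reject vessel contents and reabsorption droplets. Export the percentage of positive tubules per zone, outlining the corticomedullary boundary separately.
6. Verify that high scores go with bluer cut surfaces and larger values of 100 × kidney weight / body weight.
7. Turn the unstained scans into a reflow map. Dyed erythrocytes arrived with reperfusion, and undyed ones predate it. Flag dilated vessels full of blue cells as possible trapping. Flag dye-free glomeruli and capillaries as possible failed reflow, with permeability unknown.

Overlay a few slide pairs before running the batch, since the dye's failure has only been described qualitatively. A short light path and loss during processing are both unproven explanations, and the caution does not extend to fluorescence or to frozen or thick sections. Your finished map will show where albumin lies, though its route and arrival time will remain unknown.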